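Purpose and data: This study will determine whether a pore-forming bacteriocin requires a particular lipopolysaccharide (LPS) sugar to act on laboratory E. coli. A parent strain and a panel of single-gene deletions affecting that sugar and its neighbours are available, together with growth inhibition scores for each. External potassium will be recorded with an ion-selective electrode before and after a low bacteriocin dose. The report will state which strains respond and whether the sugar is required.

A hasty analysis would count every deletion affecting the sugar as receptor-free, then declare the sugar dispensable when one responds. Precursor-supply deletions can be leaky, and even 1% of a cell's million LPS molecules would far exceed a low dose. With colicin N, ΔgalU responds almost normally, whereas the transferase deletions ΔwaaG and ΔwaaF do not respond. Growth scores can misrank strains in either direction, so we will validate controls by efflux.

1. We will label each gene as a backbone transferase, branch modifier or precursor supplier.
2. Negative controls will come from transferases acting at or before the sugar, preferably those resistant in both assays. Supply and branch mutants will be treated as possible responders.
3. Every strain will be piloted at the intended dose and duration. Moles added will equal molecules per cell multiplied by cell number and divided by Avogadro's number.
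4. Each run will use about five billion washed, mid-log cells in 6 ml at 37°C, avoiding high salt, which can prevent binding. Cells will reaccumulate potassium for about five minutes. Bacteriocin will be added one minute after the baseline stabilises, with readings every five seconds.
5. Traces will be zeroed at addition. Relative response will equal the mutant's treated minus untreated initial slope, divided by the same difference for the parent.
6. Classification will require at least three independent runs. Only strains matching their untreated controls will be called non-responders.
7. Any responding supply mutant will be compared with the matching transferase deletion, and its LPS will be examined. If the transferase deletion stays flat, the supply mutant's response will not count as evidence that the sugar is dispensable.

Leakiness will be checked for each mutant, since the colicin N pattern may not generalise. Conclusions will be limited to the tested dose and duration. Growth will be reported separately, because a flat trace does not guarantee normal growth.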